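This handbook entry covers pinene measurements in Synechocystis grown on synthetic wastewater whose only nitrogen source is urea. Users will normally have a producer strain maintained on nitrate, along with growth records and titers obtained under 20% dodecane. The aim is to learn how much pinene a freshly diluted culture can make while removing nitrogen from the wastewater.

1. Recheck dodecane tolerance in the wastewater, because an overlay tolerated on nitrate can inhibit dilute cells on urea.
2. Prepare triplicates in both media with immediate, 72-hour and no overlay. The evidence for waiting comes from another cyanobacterium, so it needs confirming here.
3. Divide growth under solvent by growth in the matching solvent-free flasks to isolate the overlay's effect.
4. Give sensitive cultures about 72 hours before overlaying, since an early setback can cost more pinene than early evaporation.
5. Confirm the choice by total pinene per culture volume, as per-cell figures conceal stunting.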